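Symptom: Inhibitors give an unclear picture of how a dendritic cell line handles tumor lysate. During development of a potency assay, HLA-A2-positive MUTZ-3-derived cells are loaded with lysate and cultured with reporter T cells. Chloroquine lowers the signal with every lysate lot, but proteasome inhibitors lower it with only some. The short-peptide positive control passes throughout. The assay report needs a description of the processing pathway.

**Possible causes:** Chloroquine may be reducing surface HLA-A2, which a strong peptide control can overlook. Separately, some lots may contain TLR4 agonists, which can shift presentation toward proteasome dependence. Both effects have only narrow support from monocyte-derived cells and need verifying in this line.

**Checks:**

1. Measure HLA-A2 after each inhibitor, reproducing the assay's concentration, timing and stimulation. Compute retention as (treated signal − background)/(vehicle signal − background).
2. Reduce the control peptide until it gives a lysate-sized signal, then repeat the drug comparison.
3. Test the lots for endotoxin and confirm that the line responds to LPS. Load a clean lot with and without 100 ng/ml LPS added at the same moment, testing 0.25 µM epoxomicin and 10 µM MG132 in both arms.

**Resolution:** If retention falls, record that the inhibition could reflect either processing or MHC-I availability. Switching to bafilomycin requires the same checks. Describe each arm's pathway using drugs that leave HLA-A2 and viability intact, and follow up sensitivity to both proteasome inhibitors with TAP blockade.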